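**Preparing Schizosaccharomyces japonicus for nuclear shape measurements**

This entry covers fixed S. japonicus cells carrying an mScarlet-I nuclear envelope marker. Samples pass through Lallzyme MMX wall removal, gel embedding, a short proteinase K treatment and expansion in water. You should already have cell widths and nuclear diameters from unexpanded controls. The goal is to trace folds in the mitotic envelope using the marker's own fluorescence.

Protease inhibitors are the customary way to protect a tag, but here they may prevent even expansion.

1. Leave PMSF out of wall digestion, because Lallzyme's protease apparently supplements minimal proteinase K (3 U/ml measured activity).
2. Avoid detergent before wall removal, because it increases signal loss.
3. Add 0.05% fresh glutathione to the gel mix, because polymerization radicals damage the marker.
4. Check for fivefold enlargement of cells and nuclei, initially beside an inhibited control, because the evidence is slight and comes from S. pombe.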